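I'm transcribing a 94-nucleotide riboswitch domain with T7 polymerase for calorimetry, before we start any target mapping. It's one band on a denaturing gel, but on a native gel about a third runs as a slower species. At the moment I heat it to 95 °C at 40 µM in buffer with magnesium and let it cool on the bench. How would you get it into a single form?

My best bet is that the slower species is a dimer, which annealing at 40 µM with magnesium and cooling slowly both encourage. I'd fold it dilute, cool it quickly and add the magnesium afterwards. That also avoids the cleavage magnesium causes at 95 °C.

Dilute to 1 to 2 µM in low-salt buffer without magnesium, such as 10 mM HEPES at pH 7.0 with 0.1 mM EDTA. Heat to 90 to 95 °C for two minutes in small aliquots, then put them straight into ice water for ten minutes. Add your working salts, typically 100 mM KCl and 5 to 10 mM magnesium chloride, and incubate at 37 °C for 20 to 30 minutes. Concentrate gently in a 10 kDa centrifugal filter, mixing between short spins so that RNA doesn't pile up at the membrane.

Before committing the whole prep, fold small samples at 1, 5 and 40 µM by both methods and load equal masses on a cold native gel, with magnesium in the gel and running buffer. A slow band that grows with folding concentration is a dimer. A constant fraction suggests a misfolded monomer, in which case try adding magnesium at 50 to 60 °C for five minutes before cooling, and compare 2, 5 and 10 mM. Include a lane with ligand too. If the bands collapse into one, you may simply have open and compact forms that both lead to binding.

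If some dimer persists, isolate the monomer on a Superdex 200 column in your calorimetry buffer and don't reheat or freeze it. If it keeps returning, look for self-complementary loops or ends, and replace a nonconserved loop with a stable tetraloop.

Finally, dialyse the RNA and dissolve the ligand in that same dialysate, because mismatched magnesium produces large heats. About 10 to 20 µM RNA is often enough. Rerun the native gel at that concentration, and look for a stoichiometry near one for a single site.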